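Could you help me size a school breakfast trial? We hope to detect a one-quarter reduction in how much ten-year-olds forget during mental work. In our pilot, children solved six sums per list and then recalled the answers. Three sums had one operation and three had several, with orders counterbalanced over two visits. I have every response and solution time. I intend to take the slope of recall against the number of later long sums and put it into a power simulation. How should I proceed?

Fix that slope first, because it is probably too shallow. Children tend to remember the answer to a long sum less well, even though its retention begins only after solving. With three long sums in every list, the answers facing the most later work come disproportionately from short sums. Their advantage offsets forgetting, even with counterbalancing. If two delay conditions differ by one half in their proportion of long-sum answers, you lose about half the long-sum cost from that contrast. Your target reduction would inherit the error.

1. Extend the pilot, choosing each sum's length independently and letting the number of long sums vary. With a fixed total, earlier, own and later lengths cannot all be distinguished. Keep orders counterbalanced over visits.
2. Mark recall correct when it matches what the child originally answered, so that arithmetic slips do not count as memory failures.
3. Tabulate accuracy by position, own length and later long sums. Keep only delay contrasts that match on the first two.
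4. Fit logit(probability correct) = child intercept + position + visit + b × own sum is long + d × later long sums, with position categorical. Here b is the own-sum cost and d is forgetting. Substitute measured later solution time for a rate per second.
5. Remove b and refit. If d shrinks toward zero or becomes positive, that suggests masking. Also see whether errors match running totals more often than equally close numbers. Competition from those totals is a possible but untested explanation.
6. Inspect d by position and visit before pooling, since practice can raise scores considerably and alter order effects.
7. Simulate the revised design from the full model, using d for controls and 0.75 × d for the breakfast group. Repeat across the confidence interval for d.

Take b from your own children, as its size may differ between tasks. In the protocol, describe the outcome as forgetting during later processing, because d combines elapsed time with interference.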